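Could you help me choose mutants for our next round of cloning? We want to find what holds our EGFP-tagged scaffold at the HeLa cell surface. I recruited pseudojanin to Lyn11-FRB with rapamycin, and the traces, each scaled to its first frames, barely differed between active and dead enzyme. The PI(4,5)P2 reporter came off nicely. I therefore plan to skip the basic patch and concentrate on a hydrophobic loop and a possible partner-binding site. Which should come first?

Keep the basic patch on your list for now. Lyn11-FRB can lower a protein's membrane localization before rapamycin arrives, possibly leaving mostly molecules that are hard to release. Your dead control carries the anchor too, your scaling hides the starting level, and the reporter only shows that the lipid fell.

1. Image scaffold alone, scaffold with anchor, the full system and free EGFP, matching expression, total DNA and timing. Leave lipid reporters out of these wells.
2. From mean membrane and cytosolic intensities, calculate L = 100 × M/(M + C). Compare the values without rescaling.
3. If the anchor lowers L, try less of it, then verify that the baseline recovers and the reporter still responds.
4. Before ordering primers, co-express the scaffold with constitutively active 5-phosphatase IV for about 14 hours, without anchor. Compare with inactive enzyme and scaffold alone. In parallel wells, a PI(4,5)P2 reporter should leave while a phosphatidylserine reporter stays.

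Loss specific to the active enzyme makes the basic patch a priority, although prolonged depletion can act indirectly, so test binding on vesicles too. If localization survives both the anchor and depletion, your other two candidates become the better bets.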